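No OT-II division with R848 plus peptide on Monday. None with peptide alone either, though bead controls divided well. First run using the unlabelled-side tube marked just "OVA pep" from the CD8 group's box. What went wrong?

You very probably used the OT-I peptide. In a CD8 group's box, "OVA pep" usually means OVA 257-264, which is presented on MHC class I. OT-II cells need OVA 323-339 on class II. The beads show that your cells can divide, and this run tells you nothing about R848.

In order of likelihood:

1. It is the wrong peptide. Ask the tube's owner or check their order record, then get verified OVA 323-339.
2. It is the right peptide, but too dilute or degraded. A fresh stock of known concentration fixes that too.
3. The presenting cells or mouse are at fault, since beads bypass both presentation and TCR specificity. Pursue this only if verified peptide fails, by checking for live, MHC II-positive presenting cells from an H-2b strain such as C57BL/6, and for Vα2 and Vβ5 on the CD4 cells.

Repeat with verified peptide at 0.01, 0.1 and 1 µg/ml, with and without R848, since a saturating dose can hide an adjuvant effect. Include no-peptide wells, beads and the suspect tube. Staining spare wells for CD69 the next morning will give you an answer before you read division on day three. If only the verified peptide works, you have found the culprit, and can freeze your own single-use aliquots labelled with residue numbers, concentration and date.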